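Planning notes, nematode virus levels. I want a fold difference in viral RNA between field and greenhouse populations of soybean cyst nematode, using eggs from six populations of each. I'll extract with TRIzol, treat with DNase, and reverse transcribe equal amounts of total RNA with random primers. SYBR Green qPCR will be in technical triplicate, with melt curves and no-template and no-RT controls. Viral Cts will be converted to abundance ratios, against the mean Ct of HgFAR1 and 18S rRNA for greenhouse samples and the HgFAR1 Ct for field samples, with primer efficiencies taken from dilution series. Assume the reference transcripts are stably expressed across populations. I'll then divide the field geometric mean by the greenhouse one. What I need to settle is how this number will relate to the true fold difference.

It will overstate the true field-to-greenhouse ratio, probably many times over. The two groups have different baselines, and stable expression doesn't make those equal. 18S rRNA is far more abundant than HgFAR1 mRNA, so including it lowers the greenhouse reference Ct by half the gap between them. That shrinks every greenhouse abundance ratio and inflates the final quotient by about 2^(gap/2). With a gap of roughly ten cycles, for illustration, identical viral loads would look 32-fold higher in the field. Neither replication nor efficiency correction removes this offset. I'll normalise both groups identically, either by measuring both references in every sample or by using HgFAR1 alone throughout.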